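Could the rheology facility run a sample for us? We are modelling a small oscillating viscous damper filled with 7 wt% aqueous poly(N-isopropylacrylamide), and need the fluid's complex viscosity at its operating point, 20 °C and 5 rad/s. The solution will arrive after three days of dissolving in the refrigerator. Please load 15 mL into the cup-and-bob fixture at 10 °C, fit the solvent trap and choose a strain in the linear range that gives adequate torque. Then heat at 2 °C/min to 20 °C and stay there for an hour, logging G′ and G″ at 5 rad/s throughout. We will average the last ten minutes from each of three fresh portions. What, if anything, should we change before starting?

The sample is 7 wt% poly(N-isopropylacrylamide) in water, taken from 10 to 20 °C. This polymer separates from water near 32 °C, so my first concern is how close the run comes to that. There is a margin of about twelve degrees, no added salt is mentioned, and a small heater overshoot would leave it comfortably in one phase.

Three days in the refrigerator should dissolve the polymer, but cold water also takes up extra air, which could emerge on warming. The temperature rise is modest, so I expect bubbles trapped during pouring to matter more. A cup at 10 °C can collect condensation too, although a few milligrams of water would hardly dilute 15 mL.

The ramp lasts five minutes, and the sample will lag behind the jacket. However, averaging starts fifty minutes into the hold, which should be ample for both temperature and loading stresses to settle. Warming expands the liquid by only a fraction of a percent, too little to change the wetted length appreciably.

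The solvent trap limits evaporation, and its reservoir can also exchange water with the sample, but the difference in water activity is tiny. The polymer can adsorb at the air surface and form a film, yet the large immersed area of the bob should make the bulk response dominate.

Raising the strain for torque also dissipates heat, though negligibly in the linear range at 5 rad/s. Inertia could bias a very small G′, but in that case G″ would dominate the complex viscosity anyway. The measurement temperature and frequency match the damper's, so nothing needs extrapolating.

I would run the protocol as written, with a look for bubbles as each portion is loaded. The hour of logging will already show whether the final ten minutes are flat, and the three portions will give the repeatability. I am quite confident that this will deliver the complex viscosity needed for the model without any changes.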